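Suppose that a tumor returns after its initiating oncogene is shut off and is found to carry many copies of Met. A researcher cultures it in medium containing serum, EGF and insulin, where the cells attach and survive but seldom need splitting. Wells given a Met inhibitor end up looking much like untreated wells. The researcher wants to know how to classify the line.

**Is the line resistant?** Nobody can tell yet. Barely growing controls hide inhibition, and Met-amplified cells may need the ligand HGF despite those other supplements.

**What should change?** Derive the line again with 250 ng/mL HGF from the outset. Compare three-day growth in vehicle and 500 nM crizotinib, both with and without HGF. Sensitive, ligand-dependent cells gain growth from HGF and lose it under drug.

**Does every amplified line need this?** No. Evidence is scant and laboratories report mixed outcomes, so check yours against a sister culture lacking HGF.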